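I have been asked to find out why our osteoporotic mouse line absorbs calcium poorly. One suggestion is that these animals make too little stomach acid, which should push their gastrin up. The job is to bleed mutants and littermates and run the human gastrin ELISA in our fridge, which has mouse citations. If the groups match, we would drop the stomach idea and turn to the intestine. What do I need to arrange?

My numbers will come from antibodies chosen for human gastrin reacting with mouse serum. One such kit, despite earlier use in mice, reportedly reads high-gastrin animals no differently from controls, so I could wrongly dismiss an acid defect. I need about four Kcnq1 knockouts, whose fasting gastrin is high, and four age-matched controls on my plate, with all mice fasted and all blood handled cold. If those groups don't separate, my null tells me nothing, and spare aliquots go for a mouse-validated radioimmunoassay. I'll request the knockouts before scheduling any bleeds.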